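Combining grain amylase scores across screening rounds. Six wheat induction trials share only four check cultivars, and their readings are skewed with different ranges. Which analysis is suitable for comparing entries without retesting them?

I'd log-transform the readings and fit one mixed model across all six trials, with trial fixed, genotype and genotype-by-trial random, and a separate residual variance for each trial. Include plate or block effects where recorded. ASReml-R or sommer will do this, and you can compare entries by their predicted values (BLUPs) and intervals. If blank correction leaves zeros or negatives, add a small constant and confirm that its size barely changes the ranking.

Four checks are a thin but usable link. Plot their log means across trials first: roughly parallel lines support the adjustment, while substantial crossing means you should trust only large differences between trials.

Other approaches suit particular cases:

- If the checks fan out even after logging, rescale each trial between its low and high checks, accepting that their noise enters every score.
- If each trial held a comparable, unselected set of entries, within-trial percentiles or normal scores are simple and robust. They mislead if later rounds contained better material.
- If many readings hit the assay's floor or ceiling, use a censored model.
- If you have markers or pedigrees, add a relationship matrix to strengthen the links.

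Finally, refit with each check omitted in turn. Entries that stay low every time are your safest selections, and low, intermediate and high groups will be more defensible than an exact order.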